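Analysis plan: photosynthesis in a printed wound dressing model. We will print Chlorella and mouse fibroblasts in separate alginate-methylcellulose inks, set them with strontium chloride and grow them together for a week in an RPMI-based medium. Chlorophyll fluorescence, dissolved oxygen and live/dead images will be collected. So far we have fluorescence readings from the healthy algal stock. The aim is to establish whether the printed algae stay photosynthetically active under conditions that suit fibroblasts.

The main planned factor is a five-minute soak in algal medium immediately after crosslinking. Printed Scenedesmus moved directly from strontium into RPMI-based medium can look normal and then die over several days. The soak prevents this, while a brief rinse does little. With direct transfer alone, we could mistake a handling injury for intolerance of co-culture. The benefit is established for only one Scenedesmus strain, so we must check it for Chlorella.

**Media.** TRIS-phosphate (TP) medium will contain 0.75 g/L sodium nitrate in place of ammonium chloride. Co-culture medium will be three parts RPMI to one part TP, with serum, supplements and algal trace elements at full strength. Ampicillin at 100 µg/mL will replace penicillin/streptomycin.

**Handling.** Algae will be printed around the fibroblasts with minimal contact. After ten minutes in 70 mM SrCl₂, we will remove the bath and assign constructs to three groups:

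- Soaked constructs will be fully submerged in TP at once for five minutes, then changed to co-culture medium.
- Unsoaked constructs will enter co-culture medium directly.
- Algae-only controls will remain in TP.

All will be held at 37 °C and 5% CO₂ under 590–660 nm light at about 100 µmol photons/m²/s.

**Outcomes.** On days one, four and seven, we will record greening and calculate Y(II) = (Fm′ − F)/Fm′, where F is steady fluorescence in the light and Fm′ is the maximum during a saturating pulse. Fibroblast viability will be scored with and without soaking.

**Interpretation.** If only unsoaked algae fail, we will attribute the loss to the transfer. If TP controls also fail, we will examine printing and incubation first. Soaked algae may take four to seven days to reach control values, so a low early yield will prompt a dissolved oxygen check before any verdict.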